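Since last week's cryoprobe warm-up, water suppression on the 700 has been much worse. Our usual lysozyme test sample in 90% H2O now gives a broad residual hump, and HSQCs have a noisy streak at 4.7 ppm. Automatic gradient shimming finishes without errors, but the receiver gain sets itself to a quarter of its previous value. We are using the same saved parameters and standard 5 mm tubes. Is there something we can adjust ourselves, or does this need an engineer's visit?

You can probably fix this yourselves. My best bet is degraded off-axis or high-order shims, which routine 1D gradient shimming can leave uncorrected without reporting an error. The lower gain and the streak both follow from the extra residual water.

Check that the probe temperatures and vacuum are back to normal, then retune, match and measure the proton 90° pulse on the lysozyme sample. Next, run the chloroform lineshape standard without spinning and compare the widths at 0.55% and 0.11% height with your last good record. The results should separate these causes:

- If the base is broad, it is the shims. Load the last good set, run 3D gradient shimming on 90% H2O, then repeat the 1D routine. Make a fresh field map if your software uses stored ones, and check the probe's seating if it was moved.
- If the lineshape is fine but the pulse length has changed, your saved powers are stale. Update them, including the shaped water pulses, and reoptimise the water offset and flip-backs.
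- If the lock wanders or the shims won't reproduce, suspect sample temperature gradients or instability. Restore the usual gas flow, check the temperature calibration and allow ten minutes to equilibrate.
- If presaturation works but WATERGATE or excitation sculpting stays poor after calibration, suspect the gradients. Compare a gradient profile with an old one, and reseat the cable with the amplifier off.

Try a fresh sample too, filled to 550 to 600 µL and set with the depth gauge, since evaporation or a bubble in an old standard can mimic bad shims. Once suppression recovers, save the new shims as the default so automation doesn't reload the old ones.

Call the engineer if two rounds of 3D shimming don't restore the lineshape, the gradient profile stays distorted, or the probe won't tune. Stop and call straight away for arcing or a worsening vacuum. Send the cryoplatform logs with your before and after spectra.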